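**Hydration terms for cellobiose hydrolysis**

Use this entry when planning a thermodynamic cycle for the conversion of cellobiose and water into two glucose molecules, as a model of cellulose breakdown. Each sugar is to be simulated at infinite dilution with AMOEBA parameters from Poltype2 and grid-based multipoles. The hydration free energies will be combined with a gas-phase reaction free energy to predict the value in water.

The products carry ten sugar hydroxyls and cellobiose carries eight, so errors tied to those groups cannot be assumed to cancel.

1. Inspect the hydroxyl oxygen quadrupole scaling in both files. The default, 0.7, makes glucose hydration about 4–5 kcal/mol less favourable than the commonly cited −25.5 kcal/mol.

2. Give both sugars their full gas-phase quadrupoles. This brings glucose near that figure and cellobiose close to experiment. Relative to 0.7, the second residue gains roughly another 3 kcal/mol of favourable hydration.

3. Calculate ΔG(aqueous) = ΔG(gas) + 2ΔGhyd(glucose) − ΔGhyd(cellobiose) − ΔGhyd(water). Use consistent standard states and correct for liquid water's concentration, or the cycle will carry an offset.

4. Record the glucose reference, because the alternative of about −18 kcal/mol would point towards scaling.

5. Reassess before extending the work. Accuracy for longer chains has yet to be shown, and solutions above 0.5 mol/kg need a diffusion comparison with experiment because full quadrupoles slow concentrated glucose further.

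For this dilute cycle, use 1.0 for both sugars.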